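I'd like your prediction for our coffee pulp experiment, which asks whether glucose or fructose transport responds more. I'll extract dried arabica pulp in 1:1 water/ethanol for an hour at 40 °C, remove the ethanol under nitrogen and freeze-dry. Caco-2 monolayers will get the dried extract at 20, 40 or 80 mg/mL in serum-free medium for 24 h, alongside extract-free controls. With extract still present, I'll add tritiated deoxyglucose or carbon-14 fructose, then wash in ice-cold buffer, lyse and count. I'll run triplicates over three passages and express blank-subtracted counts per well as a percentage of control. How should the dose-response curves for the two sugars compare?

Tracer uptake with an inhibitor present works well for dilute, purified compounds, because they leave substrate concentration and osmolality unchanged. Coffee pulp is sugary fruit tissue, and aqueous ethanol extracts its fructose and glucose along with the polyphenols. Drying retains them all.

If the extract is roughly 20–25% fructose and 10–15% glucose, 20 mg/mL supplies about 25 mM fructose and 15 mM glucose, and 80 mg/mL supplies four times that. These levels exceed the approximate Km values of GLUT5 (10 mM) and GLUT1 (a few millimolar), so unlabelled sugar will compete with both tracers. Competition alone could reduce carrier-mediated fructose counts to roughly 30% of control at the lowest dose and 10% at the highest. The proportional effect on deoxyglucose is cushioned by glucose already in the control medium: with 25 mM present, counts might fall to roughly 65% and 35%.

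Cell injury is also likely to matter. Sugars, potassium salts and acids could add roughly 100 mOsm/kg at the lowest dose and 400 at the highest, alongside caffeine and tannins. Twenty-four hours at the upper doses will probably shrink, damage or detach cells. Counts per well would record that as inhibition of both transport routes, and blank subtraction would not correct it.

Both curves should therefore fall with dose, with fructose probably falling further at first in ordinary glucose-containing medium, and the two converging at low values as injury increases. In low-glucose or glucose-free medium, the gap could vanish or reverse. Neither ordering would show which transport system responds more. To find that out, measure the extract's sugars and osmolality, use lower doses or a sugar-depleted fraction, and include controls matched for sugar and osmolality. Wash the extract off before a short uptake in defined buffer, check viability and membrane integrity, and normalise counts to cell protein.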